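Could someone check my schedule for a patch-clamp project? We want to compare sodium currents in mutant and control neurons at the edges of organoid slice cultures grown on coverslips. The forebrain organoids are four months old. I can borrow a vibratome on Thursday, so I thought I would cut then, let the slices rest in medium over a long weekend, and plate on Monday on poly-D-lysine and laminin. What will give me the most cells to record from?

The biggest improvement is to plate on Thursday. A long rest sounds kind to the tissue, but four days in suspension can leave slices that won't stick, and then no cells reach the glass.

Start the poly-D-lysine on Wednesday night. On Thursday, rinse and dry the coverslips, apply a 1:1 mix of 50 µg/mL laminin and 100 µg/mL collagen IV for an hour at 37°C, and wash with saline. Laminin alone needs a pilot first. Cut your slices, limit their incubator rest to between one and three hours, and settle them onto the coverslips. If Thursday is too crowded for all that, move the cutting and leave the organoids whole. A little extra core death is tolerable, because the middle usually drops out and the remaining doughnut can grow.

Change the medium on Saturday, look for outgrowth on Monday, and try patching from Tuesday. Confirm cell identity by staining, since some will be glia.

The permissible delay hasn't been pinned down. To see what your tissue tolerates, hold a few spare slices until Monday and compare their attachment with Thursday's.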